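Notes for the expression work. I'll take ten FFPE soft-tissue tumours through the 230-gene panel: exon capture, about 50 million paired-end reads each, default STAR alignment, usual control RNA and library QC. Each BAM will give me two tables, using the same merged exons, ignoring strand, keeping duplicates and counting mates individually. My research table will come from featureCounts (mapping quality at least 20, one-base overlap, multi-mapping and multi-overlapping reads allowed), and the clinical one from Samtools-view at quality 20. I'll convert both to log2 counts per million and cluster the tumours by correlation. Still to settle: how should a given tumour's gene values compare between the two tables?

Both tables start from the same alignments, so any difference has to come from the counting rules. Could featureCounts keep or discard enough different reads to make the values depend on the software?

Multi-mapping looks like a mismatch, because I allow it in featureCounts. However, default STAR gives unique alignments a mapping quality of 255 and multi-mappers 3 or less. The threshold of 20 therefore removes multi-mappers from both tables. Reads touching two genes would normally be dropped by featureCounts, but allowing multi-overlap credits them to both, as separate Samtools queries do. One base of overlap is enough in either tool, and the exons, strand handling, duplicates and treatment of mates all match. Counting each read once per gene, the two tools are selecting essentially the same reads.

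A small difference remains for spliced reads. Samtools tests the whole span of an alignment, including the skipped intron, whereas featureCounts uses the aligned blocks. A read that jumps over an exon usually lands in other exons of the same gene, though, so it counts towards that gene either way. This should affect only the occasional gene with very few reads or an unusual nested position.

For scale, even a 2% count discrepancy is only about 0.03 log2 units, while differences between tumours commonly reach one to several units. Any uniform proportional difference also cancels on conversion to counts per million. That leaves far too little to disturb the overall correlations.

A given tumour's gene values should be nearly identical in the two tables, lying along the identity line with a correlation very close to 1 and typically differing by a few hundredths of a log2 unit or less. The ten tumours should cluster the same way from either table.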